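A faint band on a blot is easily misread as a failed clone. Cells engineered to express the self-repressing clock protein CRY1 can hold less of it than their parents, possibly because of feedback, while repressing its targets more strongly. The sound procedure advances every clone containing the introduced protein and then tests its activity.

In general, a threshold on a proxy discards those real cases in which proxy and quality part company.

**Exercise**

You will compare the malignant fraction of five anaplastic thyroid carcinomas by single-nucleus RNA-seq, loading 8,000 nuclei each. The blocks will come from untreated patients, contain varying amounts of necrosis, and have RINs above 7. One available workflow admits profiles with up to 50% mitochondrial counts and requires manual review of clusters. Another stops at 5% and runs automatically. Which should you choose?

**Solution**

Mitochondrial percentage is a proxy for preparation quality, as band strength is for a working clone. The two come apart when tissue was already dying in the patient. Its nuclear profiles can be rich in mitochondrial RNA yet informative, and can include much of the malignant compartment. At 5%, some samples could lose more than half their nuclei, and the most necrotic tumors could wrongly rank as the poorest in cancer cells.

Choose the first workflow, remembering that 50% is a precedent and has not been optimized. Where the clones needed a test of activity, these nuclei need two tests, of identity and of when the damage arose. For identity, subcluster them and examine lineage markers and inferred copy number. For timing, seek cleaved caspase-3 or a sharply bounded mitochondria-rich region in adjacent sections, neither of which nuclear isolation could create. Retain supported populations, remove low-complexity clusters without a lineage, and calculate each malignant fraction with and without the mitochondria-rich nuclei.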